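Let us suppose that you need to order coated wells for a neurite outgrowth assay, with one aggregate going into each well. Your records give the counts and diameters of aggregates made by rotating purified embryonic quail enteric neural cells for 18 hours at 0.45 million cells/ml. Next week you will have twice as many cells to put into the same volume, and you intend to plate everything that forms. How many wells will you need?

Most people double the old count, which wrongly assumes that each aggregate keeps its size. Beyond about half a million cells per millilitre, these cells tend to build smaller aggregates, so you should need more than double. With equal packing and incorporation, multiply your old count by two, then by the old mean cubed diameter over the new. An imagined 15% drop in diameter means about 3.3 times the wells, each receiving less tissue. The real drop is poorly established, so pilot both densities before ordering. To preserve size, simply run two cultures at your original density.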